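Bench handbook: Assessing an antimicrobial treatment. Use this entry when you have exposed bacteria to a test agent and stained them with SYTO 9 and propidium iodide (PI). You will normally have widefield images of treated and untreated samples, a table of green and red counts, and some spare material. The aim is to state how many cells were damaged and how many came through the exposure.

The usual calculation takes green cells over all cells as survival, but some green cells may be empty. SYTO 9 binds near the membrane as well as to nucleic acids, and PI does not dislodge it there. Damaged cells that have apparently shed their nucleic acids thus become PI-negative rings, which widefield optics smear into convincing green dots. Consistent replicates and healthy controls cannot rule this out.

1. Record widefield results as limits for the imaged cells. Survival is no higher than the green fraction, and damage is no lower than the red fraction.
2. Examine treated, untreated and killed samples at higher resolution, ideally by structured illumination. Concentrate on green cells, because the missed damage lies among them. Scanning electron microscopy cannot substitute, as damaged cells often look normal.
3. Score channels separately, since the stronger colour can conceal the weaker. Tally PI-free green interiors as I, red interiors with or without green rims as R, and PI-free hollow rings as H.
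4. Compute the intact fraction as I/(I+R+H), because both R and H are damaged. Calling rings live inflates the answer by a factor of 1+H/I, which would be 1.25 if a fifth of green cells were hollow. Measure this for every treatment.
5. Look for red shells enclosing green interiors. They suggest extracellular nucleic acids on intact cells and, if common, invalidate the limits in step 1.
6. On unstained material, image the same cells after DAPI, then PI, then SYTO 9. Empty cells should emerge only at the end, as rings. SYTO 9 goes last because 405 nm light excites it too. FM 1-43 can confirm the rim's position. DAPI and PI alone would omit empty cells from the total.
7. Count colonies before claiming survival, since an intact membrane does not establish viability.

The evidence is qualitative, largely from young ethanol-treated biofilms of one Staphylococcus aureus strain, and results elsewhere are mixed. Verify the pattern with your own species, agent and dye concentrations.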